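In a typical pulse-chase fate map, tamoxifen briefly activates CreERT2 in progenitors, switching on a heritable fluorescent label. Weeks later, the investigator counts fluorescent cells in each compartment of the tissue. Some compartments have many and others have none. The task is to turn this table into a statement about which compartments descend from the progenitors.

Each count passes through three filters: ancestry, recombination, and detection. Among n cells examined, the expected count is n × f × r × d. Here f is the fraction descended from the progenitors, r is the share of those descendants carrying a recombined reporter, and d is the probability of detecting one.

Reading zero as f = 0 assumes that r is adequate. Bright cells elsewhere vouch only for d, while r can vary over tenfold between Rosa26 reporters. Under Wnt2-CreERT2, for instance, faint R26R-EYFP greatly outlabels bright mTmG. That order may not transfer to other drivers.

Changing reporters leaves f untouched, which supplies the test. Breed driver heterozygotes with EYFP/mTmG mice, measure labeled cells per live cell by flow, and take reporter ratios within several litters. Raise d with anti-GFP on thick single-reporter sections, then compare each cell type's share of labeled cells. Validate newly appearing fates with independent markers, driver expression at induction, and uninduced controls.

Because r × d cannot exceed one, labeling estimates only a floor for f.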